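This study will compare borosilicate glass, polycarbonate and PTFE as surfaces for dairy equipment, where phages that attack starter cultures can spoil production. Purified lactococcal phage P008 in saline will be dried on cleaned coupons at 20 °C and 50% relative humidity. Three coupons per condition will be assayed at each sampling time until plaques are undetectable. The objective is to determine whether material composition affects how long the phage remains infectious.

The primary comparison will be made at equal PFU per wetted area. Identical drops would bead most on PTFE, and the denser deposit could make that material appear protective.

Footprints will be measured photographically. Because liquid is unlikely to stay spread on PTFE, each concentration will equal target density × footprint / drop volume. Targets will be 10⁵ and 10⁴ PFU/mm² on every material. The resulting differences in total dose and drying time will be reported.

Log titer will be modeled against log time, with curvature permitted and time zero excluded. Survival will be defined as the crossing of a common detection limit and reported with confidence intervals. Log survival will then be plotted against log density. A single curve will be read as consistent with density alone, and separation at matched density as suggesting other material effects.

Density matching on plastics is an extrapolation from glass, so one drop and two separate identical drops will be compared on polycarbonate to check that equal densities give similar survival. Conclusions will not cover milk residues or continuously wet equipment.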